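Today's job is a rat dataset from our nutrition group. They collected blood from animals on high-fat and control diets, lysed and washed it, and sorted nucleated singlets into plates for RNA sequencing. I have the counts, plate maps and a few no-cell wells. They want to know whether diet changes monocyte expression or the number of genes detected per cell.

Both outcomes depend on how many reads actually belong to the monocyte. A reticulocyte can survive lysis and ride along unseen, filling the library with globin while the monocyte supplies enough genes to pass filtering. In mouse blood, something like two wells in five can be affected. That figure rests on little evidence and may differ in rats, but I should plan for a common problem.

First I will find the adult alpha- and beta-globin genes in the rat annotation. Their average log(normalised counts per million + 1) gives my score, and I will record their share of total counts too. Separate histogram peaks would suggest co-sorted cells, whereas an even background shared by no-cell wells would suggest ambient RNA.

The key step is to define tiers at the valleys and include them in both diet models. Without valleys, I will enter the continuous score. Deleting positives would waste good monocytes, so I will retain those with enough other reads. Finally, I will tabulate tiers by rat, plate and diet, and see whether the findings hold in globin-free wells.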